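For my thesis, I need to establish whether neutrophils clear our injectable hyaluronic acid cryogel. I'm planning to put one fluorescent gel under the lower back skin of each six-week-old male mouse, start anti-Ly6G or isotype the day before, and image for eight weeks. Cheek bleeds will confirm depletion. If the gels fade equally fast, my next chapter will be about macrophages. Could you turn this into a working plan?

Add mice for implant harvests, because cheek bleeds cannot support that change of direction. Antibodies can remove almost every circulating neutrophil yet leave roughly a sixth of normal numbers in this kind of gel.

Harvest gels and adjacent tissue from both groups on day 1 and near the control half-life. Count with intracellular Ly6G, as your antibody obscures the surface protein. If treated sites appear empty, verify that throughout degradation with an independent marker. If they contain neutrophils, equal fading is inconclusive.

In that case, follow 30 μl gels for two months in gp91phox-deficient males aged 6–8 weeks and matched controls, normalizing to day 3. The cryogel characterized so far barely degrades without this oxidase subunit. Also give a cohort 1000 cGy and syngeneic, lineage-depleted marrow. Sample on days 5, 16, 21 and 26, with nonirradiated controls on days 5 and 16, looking for breakdown to begin as neutrophils return.

The mutation disables the macrophage oxidase too, and irradiation reduces macrophage numbers. Unless neutrophils are verifiably absent during normal degradation, keep both candidates in your next chapter.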